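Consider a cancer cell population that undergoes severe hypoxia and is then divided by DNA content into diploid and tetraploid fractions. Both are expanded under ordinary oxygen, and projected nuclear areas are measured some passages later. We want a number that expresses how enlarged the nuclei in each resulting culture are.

Let R(p) be the median area of never-exposed diploids at passage p. Write the exposed diploid median as D(p) = d(p)R(p) and the exposed tetraploid median as T(p) = t(p)R(p), where d and t are enlargement factors.

At constant shape, area scales as volume^(2/3), so doubled volume gives t ≈ 1.6.

The obvious comparison is T/D = t/d, which equals t only while d = 1. Sorting selects present DNA content and places no constraint on later divisions. Exposed diploids can enlarge over subsequent passages while R stays constant. As d approaches t, the ratio T/D approaches one, and the shared enlargement cancels.

Recovering both factors therefore requires measuring R in unexposed diploids passaged in parallel. Transform each nucleus to log2(area / R(p)). The exposed medians then become log2 d and log2 t.

Because these factors can depend on p, measure every fraction after sorting, periodically, and at use, checking that R is stable. A rising d is not established across cell lines, and tetraploid contamination could mimic it, so verify purity and ploidy in independent sorts.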